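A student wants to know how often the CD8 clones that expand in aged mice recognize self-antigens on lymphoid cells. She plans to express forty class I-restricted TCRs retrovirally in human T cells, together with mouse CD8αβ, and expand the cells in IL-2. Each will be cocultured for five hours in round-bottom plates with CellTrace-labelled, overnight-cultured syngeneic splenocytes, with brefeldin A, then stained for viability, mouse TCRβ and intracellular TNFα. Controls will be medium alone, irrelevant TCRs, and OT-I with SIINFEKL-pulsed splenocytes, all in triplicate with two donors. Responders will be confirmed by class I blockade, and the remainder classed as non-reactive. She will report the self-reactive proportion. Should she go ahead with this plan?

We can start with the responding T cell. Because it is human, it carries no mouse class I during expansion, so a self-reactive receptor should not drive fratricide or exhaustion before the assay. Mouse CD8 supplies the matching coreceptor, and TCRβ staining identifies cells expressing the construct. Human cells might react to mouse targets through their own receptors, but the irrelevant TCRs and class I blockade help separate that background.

Now suppose its receptor does recognize something on a splenocyte. Would it make TNFα? Clones that survived tolerance probably see weak or scarce self-ligands, and CD8 cells generally need more stimulation to produce cytokines than to degranulate. Real recognition could therefore leave TNFα near background. OT-I would not warn us, because pulsed SIINFEKL is a very strong stimulus, and blockade examines only the responders. Missed receptors would be called non-reactive, lowering her proportion by an unknown amount.

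She should add CD107a as the primary readout, keeping TNFα alongside it. The antibody goes in when coculture starts, with monensin and brefeldin A added after one hour. A reproducible, class I-dependent rise in either marker above the negative controls should count as self-reactivity, and only receptors negative for both should be classed as non-reactive.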